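# A stored zymogen can gain activity, even with its activation site mutated

A protease precursor, or zymogen, can become more active in the refrigerator. Human single-chain urokinase refolded from *E. coli* gains about tenfold in activity over a month at 4 °C, at about 1–3 µM in phosphate-buffered saline without inhibitor. Its activation-site mutant K158E resists the usual activator, plasmin, yet its measured activity also rises slightly, by roughly a tenth of the wild type's absolute gain. Resistance to the usual activator therefore does not justify treating a stored mutant's signal as the intrinsic activity of uncleaved protein.

Wild type gains activity because active two-chain urokinase cleaves and activates the precursor. How the first active molecules arise is unknown. Urokinase possibly cuts K158E at the mutated site too, although variation between assay days or a trace of foreign protease could also explain the mutant's small rise.

Even a small rise matters when the zymogen itself is nearly inactive, because a trace of active enzyme can supply most of the signal. Size exclusion will not remove that trace, since the disulfide-linked two-chain enzyme has essentially the same mass as its precursor. A signal from fresh protein could also come from such a trace.

The following routine is workable for both wild type and mutants, although how much protection it gives isn't established:

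- Store the purified protein with 10 mM benzamidine, a reversible inhibitor.
- Remove the benzamidine by size exclusion just before use, since carryover lowers rates.
- Assay immediately. Suitable conditions are 100 nM protein and 50 µM of the chromogenic substrate S-2444 at pH 7.4 and 37 °C.

To check your own storage, assay one batch fresh and again after your usual storage period, at equal concentration and free of inhibitor. Use several independent, blank-corrected runs normalised to a two-chain standard. A rise beyond the scatter between runs means that storage is inflating your measurement.

Whether the gain extends to other substitutions at residue 158, glycosylated protein, dilute or frozen stocks, or similar mutants of other zymogens isn't established. Brief handling without inhibitor is reasonable when you only need mostly intact protein. Wild type alone at 2 µM shows no visible cleavage on a gel after a night at 37 °C, although faint cleavage appears after about four days at 4 °C.

When you are measuring intrinsic activity, handle the mutant as carefully as wild type by default. Store it inhibited, assay it straight after removing the inhibitor, and treat any remaining signal as an upper limit on the zymogen's own activity.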